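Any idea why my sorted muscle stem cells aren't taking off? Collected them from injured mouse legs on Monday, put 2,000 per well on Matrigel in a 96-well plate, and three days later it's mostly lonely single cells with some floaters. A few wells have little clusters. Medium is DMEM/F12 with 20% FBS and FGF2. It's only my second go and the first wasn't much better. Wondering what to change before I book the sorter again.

My best bet is that the cells are being damaged during isolation and sorting, leaving too few survivors to get going. Stem cells from injured muscle are already activated and should have divided several times in three days. Your medium is reasonable, and 2,000 per well is workable if most survive.

Next time, keep the digest and trituration gentle, include a viability dye, and use a 100 µm nozzle at about 20 psi. Collect into cold, serum-rich medium and plate promptly. Count live cells with trypan blue, since sorter counts often overestimate recovery, and seed 4,000 to 5,000 per well. Sorting straight into coated wells containing medium avoids losing a tiny pellet in the spin.

The second possibility is that many of the sorted cells aren't myogenic. Injured muscle is packed with macrophages and debris, so set your CD45, CD11b, CD31 and Sca1 exclusion and your VCAM1 or integrin alpha 7 gate using fluorescence-minus-one controls from injured tissue. You can check this now by staining a few current wells for Pax7 and MyoD. If the clusters are positive and the singles negative, purity is the problem.

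Third are the culture conditions. Use a fresh FGF2 aliquot at 5 to 10 ng/ml and replenish it daily, because it decays quickly at 37°C. Dilute Matrigel cold, don't let the coating dry, and fill the outer wells with PBS to limit evaporation.

Before booking the sorter, grow some established primary myoblasts in your medium and coating, if you can borrow them. If they struggle too, replace the FGF2 and try another serum lot. On sort day, count attached cells the following morning: few attached suggests damage or coating, while plenty attached but stalled suggests identity or medium. If sorting keeps failing, magnetic enrichment or preplating is gentler, at some cost in purity.

Keep feeding the current plate with half changes, as those clusters may still take off by day six.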